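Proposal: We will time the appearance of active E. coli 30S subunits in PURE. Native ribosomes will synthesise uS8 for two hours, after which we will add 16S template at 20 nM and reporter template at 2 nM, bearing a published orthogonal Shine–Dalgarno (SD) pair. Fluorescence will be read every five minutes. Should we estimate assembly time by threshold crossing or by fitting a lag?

Review: Both analyses treat the first product as evidence of new machinery, although finished machinery is there from the outset. Wherever exclusion of the old machinery is imperfect, its head start lets it dominate the earliest readings. The ribosomes making uS8 could begin on your reporter before any subunit has assembled. Either method would then give too short a time, reflecting mostly transcription and fluorophore maturation.

Publication doesn't establish that this SD is silent in your hands. Some laboratories detect no leak, while others see about 10% of normal expression. Please first record full time courses without 16S template, for both this reporter and a normal one, and take their ratio.

If the orthogonal trace climbs above background, consider complementing the standard strong SD and the 16S anti-SD together, checking antiparallel pairing and start-codon spacing. Keep the normal SD on the uS8 gene. This design can reduce leak to about 2%, the assay background. New subunits may also translate uS8, but detection requires only that native ones ignore the reporter. Repeat the control with the new pair, and fit a lag once that trace stays at background.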